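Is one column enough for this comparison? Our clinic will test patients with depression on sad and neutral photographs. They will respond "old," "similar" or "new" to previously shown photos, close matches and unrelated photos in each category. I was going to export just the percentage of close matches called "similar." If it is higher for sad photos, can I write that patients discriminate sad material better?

Export every response. In young adults tested immediately on scenes, "similar" scoring favors emotional pictures and "new" scoring favors neutral ones, with neither shown to be superior. That pattern is unconfirmed in patients, but if yours share it, one column would hide the contradiction.

For each patient and category, calculate the proportion differences P(similar | close match) − P(similar | unrelated) and P(new | close match) − P(new | previously shown). Report both, and proceed if they agree. Otherwise, say the answer depends on scoring, and try a forced choice between originals and close matches, using fresh photos, before writing "better."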